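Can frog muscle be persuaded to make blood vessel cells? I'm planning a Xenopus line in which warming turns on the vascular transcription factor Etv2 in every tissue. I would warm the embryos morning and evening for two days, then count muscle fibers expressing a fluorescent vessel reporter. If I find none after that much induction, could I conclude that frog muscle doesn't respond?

You could be calling muscle unresponsive when your schedule erased its response. In a zebrafish line with body-wide, heat-inducible Etv2, one shock at 24 hours postfertilization turns on a vessel reporter in muscle, while four shocks 12 hours apart leave no positive fibers. Whether frogs follow suit is unsettled, and days of continuous ETV2 do yield early vessel cells in some human cultures.

Divide siblings among one pulse, your repeated schedule with and without a recovery period, and no induction. Heat transgene-free controls equally. Compare fiber counts and health before judging the muscle.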